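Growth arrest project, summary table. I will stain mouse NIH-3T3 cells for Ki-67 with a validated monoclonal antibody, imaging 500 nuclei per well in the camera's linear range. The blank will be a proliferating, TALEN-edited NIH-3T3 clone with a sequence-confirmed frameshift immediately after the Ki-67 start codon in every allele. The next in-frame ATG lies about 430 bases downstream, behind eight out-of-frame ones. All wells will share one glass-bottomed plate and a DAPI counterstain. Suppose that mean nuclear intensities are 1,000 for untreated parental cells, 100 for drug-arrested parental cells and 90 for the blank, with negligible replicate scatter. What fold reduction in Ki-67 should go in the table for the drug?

Subtracting the blank gives 910 over 10, or 91-fold, whereas the raw readings give 10-fold. Nearly all of the larger figure comes from treating those 90 units as background, so I need to know how firmly that holds. Negligible scatter makes the small denominator precise, but cannot tell me whether I subtracted the right thing.

The imaging gives me little concern. The camera is linear, the plate is shared, and DAPI lets me find nuclei however weakly they stain for Ki-67. Arrest could alter nuclear size, but I can label the result as mean nuclear intensity. The antibody is validated, although a specific antibody will still recognise a shortened protein that retains its epitope.

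Could the clone make such a protein? Every allele is frameshifted, so no intact copy remains. Eight out-of-frame ATGs should intercept most scanning ribosomes, but they need not stop them all. Ribosomes can skip weak starts or reinitiate after a short reading frame, and very early stops can escape nonsense-mediated decay. Starting 430 bases downstream would remove only about 140 residues from a protein of roughly 3,000, probably preserving the epitope. These cells are also proliferating, so the gene should be actively transcribed. Sequence alone does not establish that they lack antigen.

Would a small leak matter? If true background were 50, the clone would retain only about 4% of parental signal, yet the reduction would be 950 over 50, or 19-fold. A background of 80 gives 46-fold, and zero gives 10-fold. Provided both parental samples share a background, only that lower limit survives my uncertainty.

I will enter "at least 10-fold", footnoted as the uncorrected ratio of mean nuclear intensities because the blank may contain truncated Ki-67. I am confident in that bound. Residual protein is an unproven risk, but even a few percent would make 91-fold a large overestimate.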